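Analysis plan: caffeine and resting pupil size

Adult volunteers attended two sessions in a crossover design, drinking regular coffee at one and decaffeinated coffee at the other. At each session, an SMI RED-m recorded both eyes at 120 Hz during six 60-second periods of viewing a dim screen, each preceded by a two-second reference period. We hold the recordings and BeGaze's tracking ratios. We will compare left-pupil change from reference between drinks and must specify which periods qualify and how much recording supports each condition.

Eligibility will rest on left-eye coverage and blink durations calculated from raw samples. An 80% tracking ratio will serve only as a preliminary filter. SMI does not treat blink-labeled time as lost and apparently allows a blink to last indefinitely. A volunteer whose pupil disappears for twenty seconds could therefore keep a nearly perfect ratio. No cutoff would ensure a minimum amount of data, and multiplying the ratio by 60 seconds would overstate what we recorded.

1. We will export each eye's raw timestamps, diameters and event labels. All criteria will apply to the left eye, because one eye can be lost while the other is tracked.

2. Before any interpolation or smoothing, we will count samples with a diameter above zero and no blink label. Dividing by 120 will give measured seconds, and dividing those by 60 will give coverage.

3. We will exclude periods whose longest blink exceeds 5,000 ms, far beyond the normal few hundred milliseconds. We will also review coverage to catch accumulated shorter gaps.

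4. Reference periods must contain no blink over 500 ms and at least 96 valid samples, scaled from 200 at 250 Hz. A faulty reference would distort the entire corrected period.

5. We will trim 100 ms from both sides of every blink, complete other cleaning, and recount to obtain usable seconds.

6. For each drink, we will report exclusions by rule and the median and minimum measured and usable seconds in retained periods. We anticipate that many periods passing the preliminary filter may be lost.

These thresholds are practical choices supported by limited evidence from a different SMI model. We will review them against our blink duration and coverage distributions before comparing drinks. We will also plot coverage against tracking ratio and inspect discrepant periods using both eyes' traces with blinks marked. Short, simultaneous gaps will be read as real blinks, and prolonged or single-eye gaps as probable tracking failure.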